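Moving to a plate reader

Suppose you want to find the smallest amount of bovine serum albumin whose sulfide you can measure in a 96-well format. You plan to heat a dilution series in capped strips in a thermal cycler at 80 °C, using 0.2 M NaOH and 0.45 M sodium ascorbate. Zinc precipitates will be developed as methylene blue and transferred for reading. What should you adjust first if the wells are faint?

Fix the chemistry before adjusting the reader. In this mixture, ascorbate severely reduces the sulfide recovered from albumin, and no instrument setting brings it back. Heated alkali frees the sulfide without reducing agents. A pH drop and interference with recovery are both unconfirmed explanations, and removal works whichever applies.

Check the order of addition too, as zinc added after heating gives roughly one-fifth of the colour. Run the series without ascorbate, use about 0.2 M trisodium phosphate for better repeatability than NaOH, and dispense zinc before the strips enter the cycler.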